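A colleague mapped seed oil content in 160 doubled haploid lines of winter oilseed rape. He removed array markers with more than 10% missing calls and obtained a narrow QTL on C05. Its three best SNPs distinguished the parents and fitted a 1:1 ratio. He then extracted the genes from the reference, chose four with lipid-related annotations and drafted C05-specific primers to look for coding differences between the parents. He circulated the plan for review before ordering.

The QTL position is credible, but the plan assumes that both parents carry these four genes. Three well-behaved SNPs do not establish that. Where A sequence has replaced a C segment, a probe can apparently read the homoeologue as a second allele. The truly C-specific probes fail in about half the lines, so his filter would have removed the evidence.

Two checks should precede the order. He should put the rejected markers back in physical order and look for adjacent failures in one parent and a consistent half of the population. Any such block should be scored as present or absent and tested against oil content, even if his three SNPs fall inside it.

He should also Sanger sequence a parental amplicon made with primers that fit both subgenomes. Mixed peaks at bases separating A from C indicate both copies, whereas pure A peaks suggest loss. His proposed primers would give only an ambiguous empty lane.

If loss is indicated, he should confirm it by long-read depth and reopen the shortlist to every lost, duplicated or interrupted gene.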